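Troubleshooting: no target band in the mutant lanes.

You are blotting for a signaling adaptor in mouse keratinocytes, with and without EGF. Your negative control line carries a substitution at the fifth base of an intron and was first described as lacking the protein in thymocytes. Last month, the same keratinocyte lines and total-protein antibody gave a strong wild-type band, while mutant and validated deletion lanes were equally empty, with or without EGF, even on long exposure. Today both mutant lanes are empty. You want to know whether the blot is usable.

Read the empty lanes as a working negative control, subject to the ordinary checks below.

An intronic mutant can mislead when its reputation as a null comes from a different cell type. A substitution beyond the first two donor bases may only weaken splicing, and all the coding exons remain, so other cells may still make protein. Here, however, absence has already been verified in your keratinocytes, with your antibody, beside a deletion and under both conditions. A blank is the correct expectation, and the allele needs no further validation for this experiment.

1. Inspect the total-protein stain. Confirm that the mutant lanes transferred evenly and that no bubble lies where the adaptor should run.

2. Check the loading control. Mutant and wild-type lanes should contain similar amounts of lysate, since an underloaded lane can look empty for trivial reasons.

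3. Find the wild-type band at its expected size. If it is also missing, troubleshoot the antibody, transfer and detection reagents, then repeat the blot.

4. Confirm that you are looking at the total-protein probe. An empty lane with a phosphospecific antibody would show only that the phosphorylated form was undetectable.

5. Choose an exposure in which the wild-type bands are clear but unsaturated. Treat bands elsewhere that appear equally in both genotypes as probable cross-reactivity, and leave them out of the measurement.

6. Subtract local background from each target band, divide by that lane's loading signal, and compare the untreated and EGF-treated wild-type samples as planned.

If these checks pass, use the blot and report the adaptor as undetectable in the mutant keratinocytes. Keep this line as your negative control. The comparison with the deletion would be worth repeating if you later moved to another cell type or antibody.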